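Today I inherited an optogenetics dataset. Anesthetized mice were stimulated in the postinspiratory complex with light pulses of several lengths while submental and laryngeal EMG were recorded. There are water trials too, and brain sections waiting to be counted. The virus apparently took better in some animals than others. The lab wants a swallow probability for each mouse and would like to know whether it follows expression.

My first thought is to count every trial with two bursts, assuming that weak expression just silences the submental channel. But sparse, uneven ChR2 can drive both muscle groups in reverse order, which would make my worst injections look successful.

So I need the lag, laryngeal peak time minus submental peak time, checked against water swallows. I also need to regress burst duration on pulse duration within each mouse and pattern.

Swallows have a positive lag, outlast short pulses and give a nearly flat slope, even when small. Clear double bursts with a negative lag that stay inside the pulse and stretch with it get their own label, atypical mixed. Calling them laryngeal activation would bury the abnormality, so I will reserve that for mainly laryngeal, pulse-following activity. No response is the fourth label, and doubtful trials get flagged.

I will count neurons per side blind, compare response type with total and imbalance, and report atypical mice separately. The link to expression is provisional, and either scarcity or asymmetry could be responsible, so I will set no count cutoff.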